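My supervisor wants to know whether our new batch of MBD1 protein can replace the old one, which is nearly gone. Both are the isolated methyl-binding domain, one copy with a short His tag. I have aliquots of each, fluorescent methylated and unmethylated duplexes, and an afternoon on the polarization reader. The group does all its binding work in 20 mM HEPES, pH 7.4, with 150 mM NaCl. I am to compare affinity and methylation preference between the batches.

I should consider whether the buffer could hide the preference I am meant to measure. That happens with three MBD1 domains fused in tandem to GST, where the additional domains probably strengthen charge-driven binding to any DNA. That construct needs around 300–400 mM NaCl to discriminate. Our protein has just one copy, and single domains show some preference at 150 mM. I will keep the normal buffer, which is also where the new batch has to perform.

1. I will spin both aliquots and measure their concentrations by the same method, so that a concentration error does not masquerade as an affinity difference.

2. Before collecting data, I will agree with my supervisor on how much difference is acceptable, given our usual variation between runs.

3. I will make three independent dilution series of each batch, running from several micromolar down to low nanomolar. Each will be tested against both duplexes at 10 nM on the same plate, alongside buffer blanks and free probe.

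4. I will read at 15 minutes and once more afterward to check equilibration. I will also inspect total fluorescence, since quenching or scatter could distort the curves.

5. I will fit a dissociation constant for each pairing, allowing for depletion if binding is tight. Selectivity is the unmethylated constant divided by the methylated constant. If unmethylated DNA barely binds, I will record that ratio as a minimum.

6. Reports on salt and selectivity are not consistent between labs, so I will confirm that the old batch favors methylated DNA on this plate. That check needs no extra wells.

7. I will compare affinity, selectivity and signal span between batches, and accept the new one if all three fall within the agreed limits.

If only the new batch performs badly, I will examine its purity and folding, since both batches saw the same buffer.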